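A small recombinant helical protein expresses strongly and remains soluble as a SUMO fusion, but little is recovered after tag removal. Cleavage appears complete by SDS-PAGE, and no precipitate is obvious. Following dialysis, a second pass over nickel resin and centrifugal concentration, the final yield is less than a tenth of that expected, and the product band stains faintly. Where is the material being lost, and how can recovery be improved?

It is most likely passing through the dialysis or concentrator membrane, since it is much smaller without SUMO. Run equivalent fractions from every step, including filtrate and resin eluate, on a Tricine gel.

- If it escapes, use 1 kDa dialysis tubing and a 2 to 3 kDa concentrator, or concentrate by ion exchange.
- If it stays on the nickel, wash with 20 to 30 mM imidazole and 300 to 500 mM NaCl.
- If it appears nowhere, suspect adsorption, and use low-binding tubes and rinse the membrane.

Some loss may be only apparent. Small proteins stain weakly, and those lacking tryptophan absorb little at 280 nm, so quantify at 205 nm or by BCA. Also subtract SUMO's roughly 12 kDa share from your expected yield.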